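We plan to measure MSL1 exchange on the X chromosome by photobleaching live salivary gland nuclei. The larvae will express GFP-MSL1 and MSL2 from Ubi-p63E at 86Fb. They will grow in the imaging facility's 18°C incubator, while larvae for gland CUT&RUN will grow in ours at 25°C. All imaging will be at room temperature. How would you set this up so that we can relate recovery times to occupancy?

Blot glands from both rearing temperatures before joining the two datasets. Recovery curves and occupancy can each depend on protein concentration, and sharing a promoter does not ensure that concentrations match. In adult msl-1-null females, wild-type MSL1 and MSL2-FLAG co-expressed from Ubi-p63E at 86Fb reach higher levels at 18°C than at 25°C, contrary to the GAL4/UAS pattern. That has not been established for glands or a GFP fusion, so yours need their own measurement.

Distribute one cross between the incubators and dissect third instars of the same sex and stage. Run a twofold dilution series of each extract on a single gel, normalize to total protein, and detect GFP-MSL1 and its partners, particularly MSL2. Verify any difference in an independent rearing. Keep copy number constant throughout, and raise any mutants beside their controls.

Comparable levels mean that your arrangement can stay. If either condition gives more protein, first try supplying both instruments from one incubator, and relate recovery to occupancy once the result holds in those larvae.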